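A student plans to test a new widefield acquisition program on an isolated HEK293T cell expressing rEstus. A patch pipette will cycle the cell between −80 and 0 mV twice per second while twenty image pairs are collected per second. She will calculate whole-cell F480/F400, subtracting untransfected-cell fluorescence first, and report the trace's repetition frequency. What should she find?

The region gathers light from more than the structure under study, and such a total overstates that structure's contribution. Sensor inside the cell may indeed be bright at 400 nm though dark at 480 nm, probably because it occupies acidic compartments. An untransfected blank leaves this signal behind. Converted to millivolts, the ratio would read too depolarized, which is why absolute measurements use only membrane pixels identified at 480 nm.

For that bias to matter, however, the answer must depend on the ratio's value. This student is reporting how often it repeats. Internal sensor does not follow the pipette's commands, so it can alter the trace's level and amplitude but not its period.

Whole-cell regions will serve as planned. If the program works, she should find 2 Hz, with the ratio dipping once every ten image pairs.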